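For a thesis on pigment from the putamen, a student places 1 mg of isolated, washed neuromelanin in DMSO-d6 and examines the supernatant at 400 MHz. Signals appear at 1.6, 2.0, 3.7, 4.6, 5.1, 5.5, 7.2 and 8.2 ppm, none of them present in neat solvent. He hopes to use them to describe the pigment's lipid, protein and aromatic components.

**Why is it too early to call this pigment rich in protein and aromatics?**

Only about 50 µg per milligram dissolves, a rough figure based on one brain region. Minor compounds carried by the solid are thus overrepresented, and neat solvent cannot expose them. Moreover, the melanic portion has too few protons to show up usefully.

**What should he do before assigning anything?**

Above all, he should put that same pellet through two or three further extractions. Each takes 0.7 mL of new DMSO-d6 and 48 hours of very slow stirring, with no need to sonicate. He should measure every centrifuged extract identically, using water suppression and roughly 8,000 scans. He should then run water-suppressed DOSY, starting with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths.

**How should he interpret the outcome?**

Peaks that wash away, as expected at 3.7, 4.6, 5.5 and 7.2 ppm, reflect loosely associated material. The 8.2 ppm peak is suspect if it diffuses faster than the 5.1 ppm peak. Lasting dolichol signals at 1.6, 2.0 and 5.1 ppm suggest covalent attachment without proving it.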